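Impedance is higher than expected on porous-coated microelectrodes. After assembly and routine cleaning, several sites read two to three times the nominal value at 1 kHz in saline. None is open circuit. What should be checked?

Check for incomplete wetting first. Porous coatings trap air after drying, leaving only part of the surface in contact with saline. If the materials tolerate it, dip the tips in 70% ethanol or isopropanol for a minute or so, then move them through deionized water into degassed saline without letting them dry. A drop toward nominal confirms the cause. An overnight soak or brief mild vacuum in saline is an alternative.

If the sites stay high, consider these in order:

- Residue from assembly or cleaning may be blocking the pores. Rinse in warm water and a compatible solvent. For platinum or iridium oxide, follow with 20 to 50 cycles from -0.6 to 0.8 V versus Ag/AgCl at 100 mV/s in PBS. Use the supplier's limits for other coatings.
- Cleaning may have removed some coating, especially if it involved sonication or wiping. Under a microscope, damaged sites often look brighter or patchier than their neighbors. They need recoating, and the remaining parts should be cleaned by soaking only.
- Epoxy or silicone may partly cover the sites. Suspect this if they cluster near an adhesive joint. Cured material rarely comes off safely, so the fix is masking during assembly.
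- A poor bond or connector contact may be adding resistance. Reseat the connector and swap channels to see whether the fault follows the site.

The quickest way to separate these is to compare impedance spectra and voltammograms from a good and a bad site. A constant added resistance with normal charge storage points to the connection. Higher impedance at low frequency with a smaller voltammogram means less accessible surface, and microscopy or SEM can then distinguish blocked coating from missing coating. If other sites read normally in the same bath, the saline and reference are unlikely to be responsible.

Sites that remain high but stable are often fine for recording. For stimulation, measure their voltage transients first, since they may not tolerate the rated charge.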